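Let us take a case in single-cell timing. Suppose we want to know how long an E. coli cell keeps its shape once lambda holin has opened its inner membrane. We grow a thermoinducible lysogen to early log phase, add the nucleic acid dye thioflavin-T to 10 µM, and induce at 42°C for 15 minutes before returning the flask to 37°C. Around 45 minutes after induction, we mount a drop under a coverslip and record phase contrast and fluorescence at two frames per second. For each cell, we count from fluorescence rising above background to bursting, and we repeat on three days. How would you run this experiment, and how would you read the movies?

Let's start with what the dye does while we wait. Thioflavin-T is a small cation, so it could enter intact, polarised cells and light up their RNA. To spoil our clock, that uptake would have to swamp the later signal or mimic a sudden rise. In growing E. coli, the outer membrane and energy-dependent efflux should keep it modest, and accumulation over 45 minutes would give us a baseline or slow drift. Holin both opens the inner membrane and stops efflux, so we expect a distinguishable upturn. Dye entry takes some time, however, making that upturn a slightly late marker.

Next we consider the coverslip, which also restricts oxygen. Loss of membrane energy can trigger holin early, when less endolysin has accumulated. A thin early-log suspension should have very roughly several minutes of oxygen, and we are mounting close to natural lysis at about 50 minutes, so most endolysin is already made. This matters mainly if we concentrate the cells or keep an old slide.

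Finally, excitation light can make the dye phototoxic. That would have to damage membranes within our short recording, which is unlikely with dim exposures. Uninduced cells imaged identically will show us.

So we run it as planned, at 37°C, with fresh, unconcentrated mounts every few minutes. An induced holin-defective lysogen should show no abrupt rise, while an endolysin-defective one should brighten without bursting and show us how quickly dye enters. For each cell, we mark the first sustained rise above its own preceding baseline, then the first shape change and the burst in phase contrast, noting separately any cells already bright or bursting without a rise. We should expect intervals of roughly seconds to tens of seconds. We report their distribution for each day, at half-second sampling, as time from detectable permeabilisation to bursting, a lower bound on time since the hole opened.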